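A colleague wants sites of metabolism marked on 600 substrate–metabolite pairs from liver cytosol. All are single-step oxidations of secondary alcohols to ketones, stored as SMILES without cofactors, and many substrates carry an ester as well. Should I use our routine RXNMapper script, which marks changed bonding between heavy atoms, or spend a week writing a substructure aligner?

Leaving out reaction partners makes me pause, because a mapper facing a product atom of unknown origin may take one from elsewhere in the substrate. In hydroxylations, RXNMapper can move a carbonyl oxygen into the new hydroxyl. That is probably why it trails maximum common substructure alignment on metabolism records and produces so many partly right labels.

But there has to be a new heavy atom to explain. Turning an alcohol into a ketone only removes two hydrogens, and the ketone oxygen is the one the alcohol already had. The omitted cofactor donates nothing to the product, so there is no vacancy for an ester oxygen to fill.

This gives me no reason to write new software. I will run the routine script and hand over the labels as usual.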